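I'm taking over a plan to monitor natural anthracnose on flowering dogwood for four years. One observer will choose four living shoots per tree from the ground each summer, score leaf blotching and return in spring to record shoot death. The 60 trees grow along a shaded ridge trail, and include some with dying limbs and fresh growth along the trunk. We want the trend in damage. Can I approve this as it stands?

Disagreement between scorers is the obvious concern, but we have only one. What bothers me is choosing afresh from whatever is alive. If the available kinds change over time, the trend will partly record that turnover. I remember how a gum bacterium can appear to have evolved greater virulence, simply because ancient plaque more often yields a sister species that gets counted under the same name.

My two populations under one name would be branch shoots and trunk sprouts. As limbs die, sprouts will take more of the tags, dragging the average toward their own condition. If they are healthier, I'll report a false recovery, and if they are sicker, I'll exaggerate the decline of the branches.

Ash dieback gives a concrete warning. Very vigorous shoots with over 20 leaves, typically collar sprouts, can show much less necrosis and spring mortality, so the worst trees look healthy. That finding is thinly supported and unexplained, and I can't carry either its direction or its cutoff over to dogwood.

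Before approving, I'll specify branch terminals, replaced only by ordinary branch shoots, with sprouts tagged as a separate class. We'll record origin and leaf count, plot both outcomes against them within each year, and calculate the trend for each class on its own.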